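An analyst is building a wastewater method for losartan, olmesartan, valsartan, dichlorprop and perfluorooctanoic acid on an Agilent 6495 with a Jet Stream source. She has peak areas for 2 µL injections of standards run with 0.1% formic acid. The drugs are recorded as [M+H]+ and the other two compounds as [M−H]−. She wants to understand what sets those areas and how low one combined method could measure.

Start with 1 mM ammonium fluoride, and measure its advantage separately for each compound. The reasoning follows from how a peak arises.

Within the linear range, area is A = k × c × V, where c is concentration, V is injection volume, and k describes how efficiently molecules become detected ions. The factor k depends on both compound and additive, so formic acid data alone cannot reveal the attainable response.

Holding c and V constant cancels them, giving the gain G = mean fluoride area / mean formic acid area.

Although acid seems the natural way to make [M+H]+, expect G near ten for most sartans. For the two negative-mode acids, expect it within a few tenths of one. The sartans consequently determine the shared additive. The mechanism is untested and the evidence comes from one source design, so measure G locally.

The cancellation fails if the detector saturates. Use replicates at 5–10 ng/mL, flush between additives, and keep windows wide enough to catch shifted peaks.

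Finally, noise may also change. Establish the lower limit by diluting until the weaker transition has a signal-to-noise ratio of 10.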